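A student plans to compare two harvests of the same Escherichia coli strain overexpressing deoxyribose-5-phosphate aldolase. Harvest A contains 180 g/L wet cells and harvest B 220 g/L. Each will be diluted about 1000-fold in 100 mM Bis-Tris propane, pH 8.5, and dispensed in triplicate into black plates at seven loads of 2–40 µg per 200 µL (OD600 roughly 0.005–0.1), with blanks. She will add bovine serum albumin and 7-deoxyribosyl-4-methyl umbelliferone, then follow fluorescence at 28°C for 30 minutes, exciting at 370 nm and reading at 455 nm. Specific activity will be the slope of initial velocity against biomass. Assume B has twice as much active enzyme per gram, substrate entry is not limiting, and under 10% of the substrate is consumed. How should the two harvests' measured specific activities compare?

The aldolase cleaves the substrate, and albumin promotes the elimination that releases fluorescent 4-methylumbelliferone. With unrestricted entry and little substrate consumed, velocity is proportional to active enzyme, so its slope against biomass measures activity per gram of cells.

Cells do scatter light, but seriously distorting the comparison would require dense suspensions or unequal turbidity. Here OD600 is at most about 0.1, both harvests cover the same loads, and constant background drops out of a rate. Any slight attenuation therefore cancels in the ratio.

Harvest B should show about twice the specific activity of A. The different harvest concentrations are already accounted for, and matter only per litre of broth, where B has about 2.4 times the activity.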